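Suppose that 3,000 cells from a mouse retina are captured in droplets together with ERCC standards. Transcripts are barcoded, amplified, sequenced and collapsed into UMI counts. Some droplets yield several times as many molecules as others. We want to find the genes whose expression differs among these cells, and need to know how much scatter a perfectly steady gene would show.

Begin with capture. Droplet i yields N_i endogenous molecules, each counted once. If a gene makes up a small, constant fraction p of the RNA, its count k_i is approximately Poisson(N_i p).

The fraction X_i = k_i/N_i then has variance p/N_i, so each term N_i(X_i − p)² has expectation p. Estimating p by M = Σk_i/ΣN_i uses one degree of freedom among n cells. Hence V = ΣN_i(X_i − M)²/(n − 1) also has expectation p, and the baseline is V = M, with nothing to fit. Score genes by V/M, and set a false discovery cutoff using repeated Poisson(N_i M) simulations.

Raw counts with mean μ instead have variance μ + μ²var(N)/mean(N)², so a fitted curve mistakes depth for overdispersion. Fitting retinal genes also absorbs their biology. ERCCs cannot rescue the fit, because they can be much noisier than endogenous genes, for reasons not established. Exclude them throughout, including from N_i.

The sampling assumption has limited and mixed experimental support. Test it by encapsulating homogeneous RNA and checking that endogenous genes give V/M near one.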